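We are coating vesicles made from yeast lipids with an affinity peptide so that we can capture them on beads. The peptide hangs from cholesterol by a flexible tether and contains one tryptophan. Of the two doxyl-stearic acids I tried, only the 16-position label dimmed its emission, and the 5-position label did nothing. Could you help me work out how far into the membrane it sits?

It may sit outside altogether. An exposed tryptophan can give this result, probably because the 16-position label visits the surface, so leave depth unassigned.

Measure acrylamide quenching in buffer and on your vesicles, using 290 nm excitation. Plot unquenched/quenched intensity against acrylamide concentration and compare the slopes. Record both emission spectra as well. A much shallower slope together with a blue shift supports burial. Similar slopes and emission around 350 nm support a surface location, provided the peptide is attached. Verify that by vesicle flotation, because loose peptide gives the same readings.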